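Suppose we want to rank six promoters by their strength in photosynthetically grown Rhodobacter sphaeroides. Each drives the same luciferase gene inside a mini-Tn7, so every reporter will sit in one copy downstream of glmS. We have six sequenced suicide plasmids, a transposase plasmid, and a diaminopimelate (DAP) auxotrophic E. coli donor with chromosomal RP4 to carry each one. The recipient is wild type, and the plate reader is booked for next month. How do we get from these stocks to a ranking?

Your ranking needs six integrants, and that is where you are most likely to stall. Mix two donors with wild-type Rhodobacter and you may get empty plates. So add a fourth strain, a DAP auxotroph carrying the conjugal helper pEVS104. You will object that the donors already have transfer genes. They do, yet the helper improves recovery, and nobody knows why.

Wash everything and adjust to OD600 3. Combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Pellet, spot on DAP agar at 30°C, and try both four hours and overnight. Plate everything on selective Sistrom's medium without DAP.

Because your reader is booked, also start a recipient that constitutively expresses tnsABCD from a pBBR1 plasmid. Mating into it raises yield substantially, probably because a suicide plasmid supplies transposase too briefly. Afterward, grow integrants without selection for a day and patch twenty for plasmid loss.

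The evidence is thin, so count your own yields. Confirm each junction by PCR, and only then compare luminescence.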